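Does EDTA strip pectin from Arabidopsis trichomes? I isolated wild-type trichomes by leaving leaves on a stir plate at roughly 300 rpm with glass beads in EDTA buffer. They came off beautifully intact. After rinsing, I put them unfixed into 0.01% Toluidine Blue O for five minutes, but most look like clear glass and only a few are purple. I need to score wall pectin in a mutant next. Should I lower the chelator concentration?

Try an hour in the dye before changing your buffer. Gently stirred trichomes take up Toluidine Blue O slowly, so most are clear or faint at five minutes even though they contain pectin. Vortexed ones turn pink-purple that quickly, probably because damage lets the dye in. Leave yours for 60 minutes in a closed tube, in the dark at room temperature, and expect them to turn pink-purple too. Give the mutant identical stirring and staining, count every trichome, and extend the incubation if many are still pale.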